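I would have crossed that neuron off. Silence it alone and a nematode still learns about an odour. Yet silencing it along with others nearly abolishes learning, and sparing it restores learning. Probably the others cover for it, although the narrower silencing may simply be weaker.

My other reading concerned bacteria engineered to insert phosphoserine at a stop codon. Without the termination factor RF1, ordinary amino acids fill in when insertion fails, so plenty of full-length protein appears with little phosphate. In both cases, the end result says little about what delivered it.

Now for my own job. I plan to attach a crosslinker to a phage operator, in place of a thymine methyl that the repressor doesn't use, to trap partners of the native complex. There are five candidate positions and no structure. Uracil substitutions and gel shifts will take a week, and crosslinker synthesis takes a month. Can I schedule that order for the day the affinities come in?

I would be calling something unused because the system manages without it, which is just when a stand-in fools people. Binding is my equivalent of learning or yield, and the methyl is my neuron. The stand-in would be a distorted complex that regains energy elsewhere. I could pick a recognised position and wait a month for a probe that disturbs the very complex I want.

The evidence is thin and compensation is inferred, but uracil can spare affinity even where the methyl is read. So I'll book a second week. I'll include C:G and 5-methyl-C:G at each position, in 60-base-pair duplexes, and run DNase I on the T, U and methyl-C versions with no repressor and with saturating repressor. I'll order the crosslinker only for a position where binding stays specific, neither pair shows a methyl effect and the footprints agree.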